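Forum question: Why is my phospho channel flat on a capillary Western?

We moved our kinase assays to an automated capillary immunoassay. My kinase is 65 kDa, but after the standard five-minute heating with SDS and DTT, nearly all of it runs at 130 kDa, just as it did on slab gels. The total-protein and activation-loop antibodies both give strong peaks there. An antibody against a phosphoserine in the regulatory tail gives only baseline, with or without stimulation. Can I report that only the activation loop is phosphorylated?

Best answer: First turn that dimer into monomers and probe those. A dimer that survives SDS can keep some epitopes hidden, whether it is immobilized on a membrane or a capillary wall. Your activation-loop peak shows only that this particular epitope is accessible.

Immunoprecipitate with phosphatase inhibitors and divide the beads equally. Prepare one portion as usual. Incubate the others in reducing 2× SDS loading buffer, trying 5, 15, 30 and 60 minutes at 95°C. These times are unvalidated, so go cooler and longer if the kinase fragments or aggregates. Dilute or exchange the samples into a buffer your instrument accepts.

Using the total-protein antibody, pick the mildest treatment that moves nearly everything to 65 kDa. That peak must grow, because a shrinking dimer peak alone could mean protein loss. Then run treated and reference samples with the phosphoserine antibody. Signal that emerges with the monomer supports masking.

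Evidence for this effect is limited to a few conventional blots, so let your own comparison decide. A flat trace is informative only if dissociation worked and a phosphorylated control was detected.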